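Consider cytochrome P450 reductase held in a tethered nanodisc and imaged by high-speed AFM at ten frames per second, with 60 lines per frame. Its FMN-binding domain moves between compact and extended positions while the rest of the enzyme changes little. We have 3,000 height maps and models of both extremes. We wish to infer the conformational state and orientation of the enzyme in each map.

Let H(x, y; s, q, t) be the height obtained from structure s in pose q with tip t. A static template assumes one q throughout. However, each line y is recorded at a different time, so the measurement is

I(x, y) = H(x, y; s, q + δᵧ, t) + noise.

For small displacements, the residual against the correct template is approximately δᵧ · ∂H/∂q. This is large at steep edges. A score summed equally over pixels therefore rewards whichever structure best accommodates the ragged perimeter, sometimes at the expense of the FMN domain. Knowing t and restricting tilt leave δᵧ untouched.

We thus need state probabilities that allow for unknown displacements. A classifier learns these if its examples come from the equation above, so we sample each term.

For s, take thousands of molecular dynamics snapshots from runs started along the transition, clustered toward RMSD below 2 Å within states and above 3 Å between them. For q, draw plausible positions and orientations. For t, draw radii of 1–3 nm and half-angles of 5–30°.

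For δᵧ, draw independent Gaussian offsets per line, with lateral, tilt, and in-plane standard deviations of 0.9 nm, 2.5°, and 5°, capped at 1.2 nm, 5°, and 10°. Add 0–0.3 nm white noise. The learned probabilities are reliable only within the simulated range, so enlarge the offsets until they comfortably cover the real raggedness.

Omitting offsets and noise gives the clean target C. Train a vision transformer on at least a million min–max-scaled pairs, rendered at the experimental pixel size, minimizing

L = 100 × mean[(denoised image − C)²] − ln p(true state).

Classify real frames after zeroing the background, centering, and cropping. With the state settled, find q by fitting its central structure to the denoised image.

This derivation assumes that s neither changes within a frame nor deforms under the tip, and experimental confirmation is sparse. Test on held-out trajectories, merge confused states, and compare populations with independent measurements.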